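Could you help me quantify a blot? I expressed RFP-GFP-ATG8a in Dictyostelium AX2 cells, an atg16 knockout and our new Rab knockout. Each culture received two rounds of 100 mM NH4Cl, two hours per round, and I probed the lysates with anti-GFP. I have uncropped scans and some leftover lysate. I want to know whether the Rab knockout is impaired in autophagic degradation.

Your bands arise as lysosomes digest the reporter, which can lose ATG8a while RFP and GFP stay joined. Expect that pair, near 54 kDa, to be your product. Free GFP may be undetectable, so scoring 27 kDa could give zero everywhere and hide a defect.

Confirm that the 54 kDa band also binds anti-RFP and weakens without ATG16. Subtract background, then divide its intensity by the sum of itself and the full-length band near 70 kDa. A reproducibly lower fraction in your Rab knockout than in AX2 supports impaired degradation.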